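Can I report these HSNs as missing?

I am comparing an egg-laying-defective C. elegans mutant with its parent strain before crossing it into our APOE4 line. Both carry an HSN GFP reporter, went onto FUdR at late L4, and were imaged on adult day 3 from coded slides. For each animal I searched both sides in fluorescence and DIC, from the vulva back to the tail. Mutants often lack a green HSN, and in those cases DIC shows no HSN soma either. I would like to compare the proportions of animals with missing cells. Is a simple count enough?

Yes, count them and compare the proportions.

Counts of this kind go wrong when fluorescence is the only evidence that a cell exists. APOE4 and ptl-1 deletion, for example, each dim the HSN reporter, so a neuron that is still there can be logged as lost. You also searched with DIC, which does not depend on reporter expression, and found no soma. Faint GFP therefore does not explain your observation, and the standard analysis applies.

1. Keep the slides coded until all calls are final. Record zero, one or two HSNs for each animal, counting a cell as absent only when both kinds of image agree.

2. Set aside animals in which either side could not be seen clearly. Apply the same rule to both strains, and report how many you excluded.

3. For each strain, divide the number of animals lacking at least one HSN by the number scored. Using the animal as the unit avoids treating two neurons from one worm as independent.

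4. Compare the counts with a chi-squared test, or use Fisher's exact test if any expected count is below five. Give each proportion with a confidence interval.

5. Repeat with independently grown cohorts, so that one bad plate cannot drive the result.

6. Score egg retention or internal hatching in siblings raised without FUdR, and present this beside the cell counts. That relates anatomy to behavior at the level of strains, though not within individual worms.

You can then write that HSNs are absent in that fraction of day 3 adults. A single age cannot tell you whether the cells degenerated in adulthood or were already missing during development, so look at larvae if you want to make a claim about timing. Keep collecting DIC images after the APOE4 cross, when reporter dimming will become a real concern.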